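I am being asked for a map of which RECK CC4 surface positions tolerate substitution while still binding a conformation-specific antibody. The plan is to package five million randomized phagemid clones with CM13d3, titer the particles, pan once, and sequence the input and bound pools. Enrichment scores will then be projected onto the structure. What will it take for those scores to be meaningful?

A variant's absence from the bound pool only tells me something if enough copies were offered to the antibody. With just a handful, chance loss looks like failed binding, and deeper sequencing cannot repair that. The map therefore depends first on phage production.

Routine superinfection of F-positive cells with CM13d3 puts CC4 library titers several logs under wild type, even while a wild-type control looks healthy. Electroporation into DH5alpha with CM13d3 already resident restores them, so I will start there.

I need purified pool DNA from helper-free TG1 and at least fifteen million DH5alpha transformants, which should preserve about 95% of the clones if they are evenly represented. Once recovered, the culture goes overnight at 32°C in a non-baffled flask, with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL.

I expect 10^10 to 10^11 colony-forming units per mL, or thousands of copies per variant in each milliliter. I will titer the cleared supernatant on TG1, save an input sample for sequencing, and buffer and block 1.5 mL for the antibody selection.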